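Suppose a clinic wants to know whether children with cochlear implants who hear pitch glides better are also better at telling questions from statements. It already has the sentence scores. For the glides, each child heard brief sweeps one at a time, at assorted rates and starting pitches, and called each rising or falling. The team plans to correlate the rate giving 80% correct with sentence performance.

That correlation depends on what the threshold measures. Children partly answer "rising" because a sound is high, and varying the starting pitch does not break the habit. A steep fall that begins very high may therefore be missed more often than a moderate one. The curve can flatten near 80%, making the clinic's predictor unstable.

So measure it again with three sounds per trial: a reference, followed by its copy and its reversal in random order. All cover identical frequencies, and the child picks the odd one out. Include rates up to about 11 octaves/s, since implanted children need roughly 2.5 at threshold. That figure is provisional, so bracket each child's own transition.

Fit separate Weibull functions of log rate for rising and falling targets, with a broad lapse prior of 0 ± 30%. Convert the two fitted proportions to z-scores and add them. The rate where this d′ equals 0.77 goes into your correlation. Report children who never reach it as unmeasurable.

If naming direction is essential, rescore the original responses at that low criterion, checking whether high pitches helped rises and hurt falls.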